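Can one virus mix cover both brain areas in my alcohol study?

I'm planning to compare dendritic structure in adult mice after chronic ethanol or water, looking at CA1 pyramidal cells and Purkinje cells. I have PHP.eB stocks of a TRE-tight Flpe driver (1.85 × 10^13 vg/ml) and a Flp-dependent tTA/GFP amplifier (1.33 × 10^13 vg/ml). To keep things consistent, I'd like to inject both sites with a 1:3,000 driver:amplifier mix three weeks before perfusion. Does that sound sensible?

Make a separate cerebellar mix with much more driver, starting at 1:30. Your 1:3,000 is right for CA1, where 1:10,000–1:1,000 labels up to about a tenth of infected cells. Purkinje cells are comparably sparse at 1:30, a hundred times your planned driver dose, so a shared tube could well leave you short of them at the end of a long exposure.

With your stocks, mix 3 µl of undiluted amplifier, 1 µl of driver diluted 1 in 10 and 1 µl of a constitutive red marker diluted 1 in 2. Inject 250 nl locally.

That ratio works, though another might suit your tracing better. In a few spare mice, run it beside 1:300 and 1:3,000, altering only the driver. After three weeks, count what fraction of red Purkinje cells are green and see whether neighbouring arbors are distinct. Expect more crowding at the injection centre, plus some labelled interneurons at 1:30.

Keep 1:3,000 for the hippocampus, and give ethanol and water groups the same cerebellar ratio, chosen from that pilot.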